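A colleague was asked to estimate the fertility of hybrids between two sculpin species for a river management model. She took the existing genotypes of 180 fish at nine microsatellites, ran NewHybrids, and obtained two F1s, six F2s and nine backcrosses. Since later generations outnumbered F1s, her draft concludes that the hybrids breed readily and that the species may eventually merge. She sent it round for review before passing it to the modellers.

**Review.** The fertility argument assumes that these 17 fish are hybrids, and that has not been shown. Given only nine microsatellites, NewHybrids may put something like a tenth of purebred fish into hybrid classes. Repeated mutation can give both species alleles of the same size, so an unlucky pure genotype resembles a backcross. Two completely isolated species could have produced this table, and pooling the hybrid classes would not rescue it.

The most useful revision is an error estimate for this panel, since the one-tenth figure has a narrow basis and stricter cutoffs may do better. Obtain pure fish of each species from neighbouring and remote streams. Use them to simulate parentals, F1s, F2s and backcrosses, then analyze those exactly as before. If f is the share of simulated parentals labelled hybrid, about 180 × f false calls are expected. Unless 17 clearly exceeds that, uncertainty included, the count does not establish any crossing.

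Then check the fish individually. Run Structure at K = 2, leaving those it fails to support unresolved, as it also misses real hybrids. Repeat the analyses on portions of the sample and with references included and excluded. Do not rely on a fish whose label moves.

Send the candidates and references for genotyping at thousands of SNPs, and look for mixed ancestry and intermediate scores on the principal component dividing the species. To see whether exchange is current, compute D = (ABBA − BABA)/(ABBA + BABA) from site-pattern counts, in the order remote A, shared-reach A, shared-reach B and outgroup, and test it by block jackknife. Continuing local gene flow should make D positive. Similar sharing inside and outside the reach points to past exchange or none.

For now, tell the modellers that the hybrids are putative and their fertility cannot be estimated. If the SNPs reveal no admixture, the evidence will instead favour strong isolation.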